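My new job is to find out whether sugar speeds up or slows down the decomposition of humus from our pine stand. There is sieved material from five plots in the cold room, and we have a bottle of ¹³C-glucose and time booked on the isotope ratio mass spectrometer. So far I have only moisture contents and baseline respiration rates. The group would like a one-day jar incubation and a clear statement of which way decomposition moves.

Most people would partition the CO₂ and call the native share decomposition. That could give me the wrong sign. Microbes may respire the sugar while dismantling humus for nitrogen, so native respiration can drop as gross nitrogen mineralisation climbs severalfold. I need ¹⁵N pool dilution alongside the gas work. Net ammonium change won't do, because uptake conceals production.

1. For each plot, I'll use water and 50, 300 and 1,200 mg glucose per kg, with one gas jar and three extraction jars per treatment, all equally moist.
2. I'll measure CO₂ and its ¹³C at 4 and 24 hours.
3. Extraction jars also get well-mixed ¹⁵NH₄Cl at 99 atom%, limited to about 3 mg N per kg because extra nitrogen can dampen the response.
4. At 0, 4 and 24 hours, I'll shake 10 g soil with 50 mL of 1 M KCl for an hour and filter.
5. I'll diffuse the ammonium onto acid traps with MgO for about three days, then measure its amount per soil mass (M) and ¹⁵N atom% excess (E).

With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

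Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) if M stays unchanged.

I'll report each as amended minus control. Agreement strengthens the verdict. If carbon falls while nitrogen rises, I'll report decoupling and won't claim that decomposition slowed.

The calculation assumes steady rates and no return of immobilised label, so I'll compare intervals. I'll also pilot the top dose and shorten the assay if ammonium runs too low.

The evidence for this behaviour is narrow, and nitrogen-rich soils may differ, so my own jars must settle whether it happens here. Extra ammonium could also come from microbial turnover or selective use of nitrogen-rich compounds, so it only suggests faster decomposition. Neither flux establishes long-term storage.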